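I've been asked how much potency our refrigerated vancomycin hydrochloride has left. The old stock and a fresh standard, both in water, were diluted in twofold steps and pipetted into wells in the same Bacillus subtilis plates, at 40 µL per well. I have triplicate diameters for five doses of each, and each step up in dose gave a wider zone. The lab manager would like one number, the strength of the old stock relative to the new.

The main job is to plot both series against log dose and measure the horizontal shift between them. That requires a response that rises throughout the doses I use.

Would I have reason to doubt that? With a hydrophobic peptide loaded from organic solvent, I would, because its zone can peak and then vanish at higher loads. I would need to screen several orders of magnitude and find both ends of its active range. But this glycopeptide salt is dissolved in water, and its zones widen at every step. An ordinary parallel-line analysis will do.

I'll calculate zone width as half the difference between zone and well diameters, square it, and regress it on log10 of nominal dose. After checking that the lines are reasonably straight and parallel, I'll fit a common slope b and separate intercepts a. Relative potency is then 10^((a_old − a_fresh)/b). I'll send that ratio with its confidence interval and the dose range it covers.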